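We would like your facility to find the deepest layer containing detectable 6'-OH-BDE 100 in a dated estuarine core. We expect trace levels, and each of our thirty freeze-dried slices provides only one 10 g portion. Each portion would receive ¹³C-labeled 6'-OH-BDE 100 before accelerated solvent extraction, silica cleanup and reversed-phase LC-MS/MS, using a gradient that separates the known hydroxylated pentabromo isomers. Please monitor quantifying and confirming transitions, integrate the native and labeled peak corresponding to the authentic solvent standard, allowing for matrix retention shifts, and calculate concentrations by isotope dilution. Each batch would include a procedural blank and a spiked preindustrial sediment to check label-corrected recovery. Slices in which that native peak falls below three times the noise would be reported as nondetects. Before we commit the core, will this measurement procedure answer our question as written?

The deepest detection depends on how much native compound reaches the detector in the peak we integrate. Isotope dilution corrects a concentration for losses, but it cannot restore a peak that has sunk into the noise. Your blanks address contamination, the second transition supports identity, and the label tracks retention shifts, so my main concern is lost signal.

Some loss on silica and some ion suppression are ordinary, but this molecule has another route. Its hydroxyl sits next to the ether bridge, and the opposite ring carries bromines at both ortho positions and the para position. As the phenolate, it could attack that ring and transfer it from one oxygen to the other. This is a Smiles rearrangement, and it would yield a different hydroxylated pentabromo isomer of identical mass. The heat that improves extraction from sediment could therefore also remove compound from your target peak. I cannot tell how much without testing your solvent and temperature.

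Would your controls reveal it? Your gradient would probably separate the product, and we would ignore it because it does not match the solvent standard. The label would rearrange to the same extent, leaving the ratio intact and the corrected recovery near 100%. Yet if half the compound converted, a slice that should give five times the noise would give two and a half and become a nondetect. Your first appearance would move to a younger layer while every check passed, with no sediment left to repeat it.

I would therefore not commit the core as written. Let us first spike portions of the preindustrial sediment at trace levels, some before extraction and some after cleanup, and compare absolute peak areas across the whole isomer window. A second labeled peak that grows with extraction would indicate conversion, and we would adopt gentler conditions before touching your slices. If there is one peak with good absolute recovery, we can proceed, reporting the deepest detection against the limit that trial establishes.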